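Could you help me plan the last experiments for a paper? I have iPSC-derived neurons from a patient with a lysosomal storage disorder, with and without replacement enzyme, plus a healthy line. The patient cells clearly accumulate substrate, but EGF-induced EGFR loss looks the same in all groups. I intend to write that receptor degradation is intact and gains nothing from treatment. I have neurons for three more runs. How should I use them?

Spend them on a receptor that enters the cell differently. EGFR shows no defect in your cells, so it cannot reveal a rescue, however often you repeat it. Diseased neurons can handle EGFR well while failing to clear CAR, the raft-associated coxsackievirus and adenovirus receptor, and enzyme can repair that failure.

First, pilot CAR stimulation in healthy neurons. Apply recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, replace it with ligand-free medium at 37°C, and lyse at 0, 0.5 and 2 hours. Tune dose and timing until the loss is unmistakable, roughly half the signal.

Next, run CAR and EGFR in parallel wells across your three groups. Do not substitute progenitors to save material, because they may clear both normally. Normalize each band to actin and express it as a percentage of its time-zero value.

If CAR alone lingers, describe a cargo-selective endolysosomal defect and judge rescue on CAR. The precedent is slim and comes from mucopolysaccharidosis VII, so let these runs decide for your disorder.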